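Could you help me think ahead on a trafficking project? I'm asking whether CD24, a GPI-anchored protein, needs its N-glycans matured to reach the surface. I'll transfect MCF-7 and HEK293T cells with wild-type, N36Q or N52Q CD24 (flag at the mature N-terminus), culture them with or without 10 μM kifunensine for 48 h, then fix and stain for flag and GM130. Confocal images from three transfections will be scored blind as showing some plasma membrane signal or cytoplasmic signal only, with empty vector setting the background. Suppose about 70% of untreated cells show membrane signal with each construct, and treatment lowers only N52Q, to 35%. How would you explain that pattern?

I start with what each construct carries. N52Q keeps only the N36 glycan, N36Q keeps only N52, and kifunensine leaves these in high-mannose form by inhibiting class I mannosidases.

The drug alters glycans throughout the cell, so could it be blocking GPI-protein transport generally? A block strong enough to halve N52Q should also show in wild-type and N36Q, yet both stay at 70%. I can set that aside, along with general effects of solvent or fixation, which the constructs share.

Kifunensine also slows glycan-dependent ER degradation, so I wonder whether it merely makes retained N52Q visible in previously negative cells. Extra internal protein wouldn't remove a cell from the "some membrane signal" category unless it obscured the rim. To turn 70% into 35% through the denominator alone, flag-positive cells would have to double, for this mutant only. That seems unlikely, and counting positives per total cells in the same images would check it.

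I would therefore read this as a conditional requirement for glycan processing. Neither site is individually essential, and CD24 that retains N52 reaches the surface without mature glycans. Once N52 is lost, efficient surface expression depends on mannose trimming or later maturation, most simply of the remaining N36 glycan. Overlap with GM130 would suggest a Golgi hold-up, while a reticular pattern would suggest ER retention, although steady-state images cannot fully separate slower delivery from faster removal. An N36Q/N52Q mutant, with and without drug, would help test whether the sensitivity runs through N36 itself or a partner glycoprotein.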